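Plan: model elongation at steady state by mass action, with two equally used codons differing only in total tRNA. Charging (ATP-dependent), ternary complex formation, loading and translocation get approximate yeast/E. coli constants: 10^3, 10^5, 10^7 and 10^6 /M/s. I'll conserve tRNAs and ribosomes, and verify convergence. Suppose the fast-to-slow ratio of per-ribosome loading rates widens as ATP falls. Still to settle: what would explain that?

Start with the fluxes. The codons are used equally, so at steady state both tRNAs must pass through every step at the same flux, J. The slow codon achieves this by having more ribosomes waiting on it.

Each tRNA is either uncharged, charged but free, in ternary complex or on a ribosome. The uncharged pool equals J divided by the effective charging rate, which is the same for both species. The free charged and ribosome-bound pools likewise match, because they carry the same flux with the same constants. The whole difference in total tRNA, D, must therefore sit in the ternary complexes: T(fast) = T(slow) + D.

Loading per waiting ribosome is proportional to ternary complex concentration, so the fast-to-slow ratio is 1 + D/T(slow).

Lowering ATP slows charging and leaves more tRNA uncharged. Both ternary pools lose the same absolute amount. As an arbitrary illustration, pools of 10 and 5 give a ratio of 2, and taking 4 from each leaves 6 and 1, giving a ratio of 6.

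Could the direction be an accident of rough constants borrowed from two organisms? For that, another choice would have to make T(slow) rise as charging slows. With ribosomes conserved and the later steps unchanged, lower flux means longer waits for loading, and hence less ternary complex. The expression for the ratio holds for any positive constants shared by the two tRNAs. Their values set how large the widening is and the ATP range where it becomes noticeable, but they cannot reverse it.

The explanation is that equal demand and slower recharging strand equal amounts of both tRNAs in the uncharged state. That takes a larger fraction of the scarce tRNA's ternary complex, so loading at the slow codon falls proportionally more and the ratio widens.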